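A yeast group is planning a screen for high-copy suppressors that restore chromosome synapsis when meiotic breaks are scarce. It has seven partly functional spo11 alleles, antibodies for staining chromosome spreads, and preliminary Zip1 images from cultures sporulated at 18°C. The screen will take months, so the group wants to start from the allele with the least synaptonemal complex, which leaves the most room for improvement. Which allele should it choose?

The natural first move is to enrich pachytene nuclei by deleting NDT80. However, synapsis depends on accumulated breaks, which roughly equal break rate multiplied by time spent cutting. Prolonged arrest probably extends that time, so arrested synapsis equals normal synapsis plus a gain. That gain ranges from almost nothing to most nuclei, depending on the allele, and therefore cannot cancel between strains.

To remove it, keep NDT80, harvest each strain at peak prophase, and identify prophase nuclei by Red1. Choose the allele with the smallest fraction of Red1-positive nuclei showing multiple Zip1 lines.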